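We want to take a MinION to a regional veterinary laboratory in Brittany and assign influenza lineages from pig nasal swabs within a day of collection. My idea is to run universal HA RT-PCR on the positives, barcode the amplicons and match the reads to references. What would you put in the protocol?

Nanopore reading still needs good amplicons, and one universal HA set is known to leave most European pig swabs, even strong ones, without reliable Sanger sequence. The pan-HA-SIV pool, with one pair per swine lineage, retrieves about two thirds of those, though few past matrix Cq 30.

Use 5 pmol per primer in 25 µL with one-step SuperScript III/Platinum Taq. Run 48°C/30 min, 94°C/2 min, 45 cycles of 94°C/30 s, 55°C/30 s and 68°C/40 s, then 68°C/2 min. Confirm your nanopore yield on some strong swabs, and pack the pool.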